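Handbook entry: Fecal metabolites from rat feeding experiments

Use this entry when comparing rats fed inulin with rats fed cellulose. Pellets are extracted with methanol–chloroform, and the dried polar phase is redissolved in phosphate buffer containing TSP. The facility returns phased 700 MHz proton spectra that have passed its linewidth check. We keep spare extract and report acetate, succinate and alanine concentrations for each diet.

1. Before integrating, overlay equally scaled spectra and enlarge 1–5 ppm. Baselines that fan apart indicate broad background, probably macromolecules surviving extraction. It inflates integrals even when TSP is sharp and can mimic a diet effect. Flat, matching baselines need no correction.
2. Remove background with 3 kDa filters, rinsed ten times to clear glycerol. Spin at 14,000 × g for 30 minutes at 4 °C.
3. If you cannot filter everything, filter matched aliquots from both diets to establish the target baseline.
4. For unfiltered spectra, calculate z(i) = y(i) − min[y(i−n), …, y(i+n)], where y is intensity and n = W/(Hz per point). Subtract the mean of the signal-free first sixteenth of z to restore zero.
5. Try widths W around 175 Hz, then apply the best match to the filtered baselines throughout. Narrow widths erode peaks, while wide ones leave background.
6. Exclude the water region, which correction widens, and integrate. Accept differences that persist at nearby widths and in filtered aliquots.
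7. Verify key concentrations by standard addition, because the correction's accuracy is unproven.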